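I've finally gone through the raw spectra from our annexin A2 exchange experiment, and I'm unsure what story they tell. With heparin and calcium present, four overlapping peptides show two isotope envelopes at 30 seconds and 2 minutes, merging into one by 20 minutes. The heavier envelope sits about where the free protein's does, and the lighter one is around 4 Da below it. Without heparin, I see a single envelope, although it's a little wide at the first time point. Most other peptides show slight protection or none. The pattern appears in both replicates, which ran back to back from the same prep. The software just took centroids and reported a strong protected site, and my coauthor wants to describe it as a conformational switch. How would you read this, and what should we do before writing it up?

I'd suspect a mixture of bound and unbound protein, since the heavier envelope matches free annexin. The envelopes would merge as the protected population catches up. A switch remains possible, but centroids can't establish it.

1. Fit both envelopes. Constant proportions favor separate populations, while transfer from light to heavy suggests slow opening (EX1) or dissociation.
2. Titrate heparin, maintaining it and calcium during labeling. Incomplete occupancy predicts a shrinking heavy population. With full-length heparin, start around five proteins per chain, since saturation may aggregate some proteins. Check yours for spreading protection and lost peptides.
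3. Run intervening blanks, because carryover can mimic the lighter envelope and might explain the broad free spectrum.
4. Repeat with a fresh prep, randomized order and a calcium-only control.

If bimodality survives clean blanks and saturation (using a short heparin if needed), exclude oligomerization before proposing a switch. For now, report heparin-dependent bimodal exchange.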